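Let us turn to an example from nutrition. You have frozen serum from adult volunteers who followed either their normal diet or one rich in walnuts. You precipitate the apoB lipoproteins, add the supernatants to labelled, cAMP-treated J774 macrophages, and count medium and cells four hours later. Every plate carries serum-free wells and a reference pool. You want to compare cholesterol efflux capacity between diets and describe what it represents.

Before interpreting such a total, ask whose serum it is. If it came from ordinary mice, you would provisionally expect ABCA1 to provide only about one percentage point out of ten to twelve. Human expectations would exaggerate its role severalfold, and you would need untreated cells to resolve that sliver.

These samples came from people, however, and ABCA1 contributes substantially to efflux into human serum. The standard reading therefore applies, and the wells you have will answer your question.

For each well, divide the medium counts by the sum of medium and cell counts, and multiply by one hundred. Take away the serum-free blank. Average the replicates, then divide by the value for that plate's reference pool to allow for variation between plates. Now compare the diets, with each volunteer contributing one number, and give a confidence interval for the difference.

Call the outcome total cholesterol efflux capacity. You may describe it in the usual way, as including a substantial ABCA1 contribution alongside other routes.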